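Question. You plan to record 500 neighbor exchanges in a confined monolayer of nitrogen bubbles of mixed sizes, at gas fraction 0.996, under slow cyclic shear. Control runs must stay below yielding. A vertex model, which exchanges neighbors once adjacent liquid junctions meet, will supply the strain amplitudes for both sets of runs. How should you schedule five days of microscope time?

Model answer. The whole schedule rests on predicting a local event by assuming that it waits for a gap to close completely. Gentle loading doesn't ensure this. Individual elements may jump the last part of the way, and then everything timed from the prediction comes too late.

Here the elements are the films between bubbles. Their counterparts in dense, confined emulsions can vanish abruptly with about one junction width of flat contact remaining, whether or not the droplets adhere. Nobody knows why, and foam may differ. If it behaves similarly, the model will overestimate the strain needed for yielding, and controls set just below that value will already be rearranging.

Give the first day to testing the meeting rule. Track flat length and junction width through many exchanges, mark where rapid collapse starts, and repeat at a second frame rate and shear rate. Measure bubble elongation at yield too, adjust the model's cutoff to reproduce it, and compare that cutoff with the filmed separation of junction centers. Then allocate the other four days using the observed exchange rate, with control amplitudes safely below the measured yield.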